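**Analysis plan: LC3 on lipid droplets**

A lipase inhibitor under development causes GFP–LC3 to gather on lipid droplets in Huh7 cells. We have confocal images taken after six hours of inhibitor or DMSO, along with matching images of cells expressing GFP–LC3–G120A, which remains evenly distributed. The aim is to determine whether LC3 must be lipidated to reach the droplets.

These images arise from a mixture of visible reporter and invisible endogenous LC3, which the cells still lipidate. If droplets prefer that lipidated protein, G120A could look diffuse despite being able to bind. The primary analysis will therefore use ATG5 knockouts, verified to lack LC3-II after chloroquine.

Each reporter will be expressed separately in knockout and parental cells. Every combination will receive DMSO, inhibitor or two hours of starvation, giving twelve groups. Starvation should induce puncta only with normal reporter in parental cells.

Induction will equal treated minus DMSO puncta per cell within each combination, since knockouts accumulate p62 aggregates that bind LC3.

Droplet recruitment of both reporters in knockouts will mean lipidation is dispensable, whatever the parental result. A response confined to normal reporter in parental cells will support a requirement, provided knockouts still form droplets. If only normal reporter responds in knockouts, we will investigate residual or ATG5-independent lipidation.

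How often chemicals produce such masking is unknown, so the requirement will be reported as unresolved until knockout counts exist.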